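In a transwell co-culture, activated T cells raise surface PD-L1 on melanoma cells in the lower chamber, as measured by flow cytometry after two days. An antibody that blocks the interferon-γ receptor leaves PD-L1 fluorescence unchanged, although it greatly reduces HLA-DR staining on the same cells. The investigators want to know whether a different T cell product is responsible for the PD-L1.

Two proteins controlled by one receptor can reach their maxima at widely separated cytokine concentrations, even within the same cell.

**1. Does the fall in HLA-DR show that blockade was sufficient?**

No. It shows only that signaling decreased. If PD-L1 saturates at a fiftieth of the interferon present, the antibody must remove over 98% of the activity before that stain begins to dim.

**2. How should the antibody dose be chosen?**

Stain both proteins after two days across an interferon-γ dilution series that reaches baseline PD-L1. Read the inhibited HLA-DR value off its curve to estimate the remaining activity. Then titrate antibody against interferon sufficient to maximize PD-L1 and cover the co-culture exposure. Select a nontoxic concentration that keeps PD-L1 itself near resting levels.

**3. When would unchanged PD-L1 point to another signal?**

Compare medium, T cells and recombinant interferon-γ, each with and without antibody. Another route is supported if the antibody prevents PD-L1 induction by recombinant cytokine but spares induction by T cells. Without that control, interferon-γ remains a candidate.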